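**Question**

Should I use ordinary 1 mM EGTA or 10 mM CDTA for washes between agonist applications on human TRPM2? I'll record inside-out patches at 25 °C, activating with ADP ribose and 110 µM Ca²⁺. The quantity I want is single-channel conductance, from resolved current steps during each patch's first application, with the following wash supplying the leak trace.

**Best answer**

It's sensible to ask whether a "ligand-free" wash really is, because traces can keep a tight site occupied and spoil the baseline. Solute binding proteins can appear indifferent to their own ligands, probably because they still carry some from the host. Likewise, the 1 nM Ca²⁺ left by EGTA probably keeps inactivated human TRPM2 trapped, making inactivation look permanent.

That may well happen in your patches, but it only affects how many channels can reopen later. You measure step heights during the first application, and need only a silent patch afterwards. Trapped channels pass no current, so they alter neither measurement.

Use the EGTA. Collect clean openings at several voltages, measure each from the adjacent closed level, and take the conductance from the slope of step amplitude against voltage.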